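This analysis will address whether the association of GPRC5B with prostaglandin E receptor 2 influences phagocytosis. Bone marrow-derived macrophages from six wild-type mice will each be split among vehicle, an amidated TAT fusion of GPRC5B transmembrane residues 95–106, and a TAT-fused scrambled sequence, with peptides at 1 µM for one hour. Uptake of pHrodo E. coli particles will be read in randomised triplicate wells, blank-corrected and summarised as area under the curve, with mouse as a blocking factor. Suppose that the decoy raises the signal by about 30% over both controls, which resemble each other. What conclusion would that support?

During that hour, your macrophages meet a cationic peptide that binds their surface within minutes, enters endosomes and partly partitions into membranes. That could itself alter engulfment or acidification. However, the scrambled peptide brings the same TAT, charge and overall hydrophobicity, and those cells behave like vehicle-treated ones. At 1 µM, general membrane disturbance is therefore unlikely to explain a 30% rise, and leaky phagosomes would tend to dim pHrodo.

The decoy could still bind another protein through its particular sequence, which scrambling doesn't control for. That partner would have to produce an appreciable increase in uptake, whereas the intended target already offers a coherent explanation. EP2 raises cAMP, which restrains phagocytosis, and weakening that signal could release the brake within an hour. The exposure is also too short for much change in cell number or differentiation.

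Your result would show a sequence-dependent increase in the phagocytic signal and support the interpretation that GPRC5B's association with EP2 normally restrains phagocytosis. Disruption of the complex remains an inference, since you haven't measured it here. Showing reduced association, and loss of the decoy's effect in GPRC5B-deficient cells, would establish that mechanism more firmly.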